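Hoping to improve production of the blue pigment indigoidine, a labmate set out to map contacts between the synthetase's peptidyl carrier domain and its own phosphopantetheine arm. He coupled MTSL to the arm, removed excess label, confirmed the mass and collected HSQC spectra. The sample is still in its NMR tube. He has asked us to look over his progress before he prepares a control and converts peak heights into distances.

Most people would next label fresh protein with ATSL and trust a clean mass spectrum. Yet this analogue can trap a flexible arm in two slowly interconverting forms that weigh the same. The most useful peaks then split, and dividing by one component roughly doubles the intensity ratio, overstating distance. He should instead finish his paramagnetic measurements and reduce that same tube with five equivalents of ascorbate for two hours at 25 °C. With pH rechecked and peak heights steady, he can record the reference. Only one protein underlies this warning, so he should check against holo for splitting.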